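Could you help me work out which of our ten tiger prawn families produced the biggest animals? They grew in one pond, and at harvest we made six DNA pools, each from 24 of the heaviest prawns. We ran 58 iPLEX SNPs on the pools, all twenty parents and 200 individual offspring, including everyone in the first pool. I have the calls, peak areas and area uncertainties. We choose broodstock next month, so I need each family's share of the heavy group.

The usual route is to take raw area ratios, correct for heterozygote imbalance and regress on the parents. Its flaw is that absent alleles often register some area, probably baseline noise, so homozygotes smear inward. Their averages can also sit far from 0 and 1, and that distortion would pass into your family shares.

1. Remove the uncertainty from every area first, in parents, offspring and pools: x = area_A − uncertainty_A and y = area_B − uncertainty_B. This can sharpen homozygote clusters considerably while hardly shifting heterozygotes.

2. Drop assays with x + y under roughly 3, tuning the limit on your no-calls and retaining those with good signal. Zero any negatives left over.

3. Compute p = atan2(y, x)/(π/2), working in radians.

4. From all called prawns, obtain each genotype's mean m, standard deviation s and count n per SNP. Confirm the tightening by plotting sqrt(x² + y²) against p before and after subtraction. Its benefit to final shares has not been tested directly.

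5. Turn pool p into frequency by linear interpolation through (m_AA, 0), (m_AB, 0.5) and (m_BB, 1), clamping outside. All three anchors are essential, because a heterozygote correction cannot also repair the ends.

6. For each parent, evaluate the three normal densities at its p and scale them to total one. Its B frequency is P(AB)/2 + P(BB). Average the two parents for each family.

7. Regress pool frequencies on these family values by nonnegative least squares. Weight each SNP by (m₁ − m₂)²/(s₁²/n₁ + s₂²/n₂), using the two clusters either side of the pool's p, and rescale the shares to sum to one.

Before selecting, check the first pool against its members' genotypes, particularly for rare alleles that subtraction might have removed. With 58 SNPs and ten families the shares will be rough, so treat close rankings as ties.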